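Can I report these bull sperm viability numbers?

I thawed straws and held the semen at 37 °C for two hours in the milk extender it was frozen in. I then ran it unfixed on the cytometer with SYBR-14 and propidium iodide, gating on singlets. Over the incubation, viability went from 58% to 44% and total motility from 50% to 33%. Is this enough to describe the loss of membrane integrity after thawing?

Yes, report them as measured and keep your staining protocol. Singlet gating undercounts live sperm when motile cells stick together, as happens in capacitating medium, and those samples need a fixable dye, fixation and dispersal. Yours stayed in milk extender, where single cells should represent the sample fairly. Viability also exceeds motility at both times, as it should, because some living sperm do not swim. Describe a 14-point decline in membrane integrity, show motility next to it, and give the variation among bulls.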